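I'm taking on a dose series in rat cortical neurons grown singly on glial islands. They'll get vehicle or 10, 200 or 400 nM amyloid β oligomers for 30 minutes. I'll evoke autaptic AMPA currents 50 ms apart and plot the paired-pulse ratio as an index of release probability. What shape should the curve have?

The plot assumes that the conversion from release to current behaves alike at every dose. If a treatment bends the conversion as well, the curve blends two dose responses, and can lie flat where both are changing.

I know from hippocampal work, rather than from any principle, that release can rise at low doses and fall at high ones. That suggests a dip in the ratio followed by a climb, though I can't place the turn in these cells. But if oligomers desensitize AMPA receptors before I stimulate, the second current might suffer less additional loss, filling in the dip. I'd wrongly label the low doses inactive. Nobody has replicated that explanation, and labs get conflicting answers on whether desensitization ordinarily depresses the ratio, so here it's only a possibility to test.

I therefore won't read any flat stretch as unchanged release. I'll image pHluorin in sister cultures at every dose and give that curve priority. I'll also collect supporting ratios with 100 µM cyclothiazide blocking desensitization in vehicle and oligomer groups alike, alongside time-matched cells without it to learn what the blocker does alone.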